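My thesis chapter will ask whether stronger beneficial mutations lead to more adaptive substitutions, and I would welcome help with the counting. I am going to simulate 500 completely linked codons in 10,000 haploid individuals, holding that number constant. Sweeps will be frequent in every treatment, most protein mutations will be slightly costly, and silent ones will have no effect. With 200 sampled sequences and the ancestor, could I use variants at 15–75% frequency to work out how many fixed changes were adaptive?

That range will give you too many. In simulated genes with complete linkage and abundant slightly costly mutations, frequent sweeps fix the costly mutations that share a sequence with the winner. The McDonald–Kreitman estimate from 15–75% variants adds those passengers to your adaptive count, which could distort the comparison between treatments.

The most useful change is to retain nearly fixed variants. With 200 sequences, accept derived allele counts from 30 through 199 instead of stopping at 150. Divide the number of accepted protein variants by the number of accepted silent variants plus one. Multiply this ratio by the silent substitutions, and subtract the product from the protein substitutions. For confidence limits, bootstrap entire sequences, since their sites are inherited together.

This lowers the bias, though you should expect less benefit in treatments where beneficial mutations compete. Since you control the simulator, also record how many beneficial mutations really fix, which will show any remaining error. Present both windows beside that true count, and make the 30-to-199 version your primary estimate.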